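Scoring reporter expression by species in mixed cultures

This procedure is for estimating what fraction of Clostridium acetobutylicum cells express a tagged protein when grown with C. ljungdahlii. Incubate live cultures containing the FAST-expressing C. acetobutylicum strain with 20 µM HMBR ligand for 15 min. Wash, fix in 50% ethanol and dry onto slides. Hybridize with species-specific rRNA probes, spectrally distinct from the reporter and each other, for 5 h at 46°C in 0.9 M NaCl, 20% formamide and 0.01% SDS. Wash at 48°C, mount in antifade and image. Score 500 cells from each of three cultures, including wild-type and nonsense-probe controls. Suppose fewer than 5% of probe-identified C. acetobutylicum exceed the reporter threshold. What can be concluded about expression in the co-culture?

Let's follow one FAST molecule. It has no chromophore of its own, and it lights up only while HMBR sits noncovalently in its pocket. For the first 15 minutes we have a fluorescent complex. Then we wash, and the ligand leaves within seconds and diffuses out of the cell. Our reporter is dark before fixation even starts.

Next it meets ethanol, drying and five hours of warm formamide and detergent. Could these unfold or extract it? They might, and that matters if we hope to restain, but even perfectly preserved FAST stays dark in antifade without HMBR. Meanwhile, the rRNA probes work, so we identify plenty of cells and score them as negative.

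We therefore can't conclude anything about expression from the figure below 5%. We would expect it even if every cell expressed FAST, and wild-type and nonsense-probe controls would not expose the failure.

Let's take a known expressing pure culture through the procedure, then image it with HMBR in an aqueous mount. If the signal matches the live positive fraction, we can score that way. Otherwise, we should image or sort live cells with HMBR present, then identify those same cells or sorted fractions by hybridization.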